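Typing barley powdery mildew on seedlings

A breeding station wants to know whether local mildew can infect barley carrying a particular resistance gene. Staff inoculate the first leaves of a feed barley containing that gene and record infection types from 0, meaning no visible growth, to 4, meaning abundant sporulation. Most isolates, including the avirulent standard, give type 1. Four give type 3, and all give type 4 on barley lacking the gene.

Declaring those four virulent could condemn a gene that still recognizes them. A variety's other genes can weaken resistance until certain avirulent isolates grow freely, even while the standard remains suppressed. Evidence for this comes from a few canola blackleg isolates, so check it directly in barley.

Withhold judgment and repeat the inoculation using the same gene in a background that sharply restricts several known avirulent isolates yet succumbs to a virulent one. Include its susceptible parent, which must become fully diseased. Restricted isolates are avirulent, while those growing about equally on both are virulent.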